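It is easy to assume that lung cells grown for weeks in chromate hold more chromium than after one day. In dividing cultures they can hold much less, despite fresh doses and slowed growth, for unknown reasons.

Similarly, zebrafish larvae kept in the kinase inhibitor flavopiridol can regain the phosphorylation it first suppressed, even when the drug is replaced daily, possibly by making more kinase. In both, the first day overstates what continued treatment delivers.

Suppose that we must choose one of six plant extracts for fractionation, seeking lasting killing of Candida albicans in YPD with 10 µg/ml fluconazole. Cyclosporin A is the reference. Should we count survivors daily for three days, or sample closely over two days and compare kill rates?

Here too, an initial response might be taken for a sustained one.

| Continuing exposure | Early sign | Possible later state |
|---|---|---|
| Chromate | High burden | Lower burden |
| Flavopiridol | Phosphorylation falls | It recovers |
| Fluconazole plus partner | Counts fall | Survivors multiply |

The match is one of pattern only, but it warns that kill rates could send us after an extract whose effect is temporary.

Take the three-day course, because early killing does not predict lasting killing. Cyclosporin itself allows regrowth by 72 h, whereas brefeldin A, its equal at 24 h, holds counts at the detection limit. Each extract needs its own test. Inoculate near 10⁵ CFU/ml, plate washed cells daily on drug-free agar, and rank by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h).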